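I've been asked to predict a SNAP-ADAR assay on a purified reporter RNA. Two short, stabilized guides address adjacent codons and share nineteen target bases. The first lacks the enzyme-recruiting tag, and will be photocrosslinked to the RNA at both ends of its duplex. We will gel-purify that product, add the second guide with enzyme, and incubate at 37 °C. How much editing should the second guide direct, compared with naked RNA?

Two reagents want one site, which reminds me of cases where the expected competition never appears. In cells, overlapping SNAP-ADAR guides can be co-transfected with little loss, probably because each leaves while its edit stays. That explanation requires the first occupant to be free to go.

Mine is covalently fastened at both ends, and purification removes RNA that escaped crosslinking. Even if some base pairs open briefly, the strand stays in place to close them again. The second guide therefore meets an occupied site on essentially every molecule.

The ordinary expectation of blocking holds, and I'll predict much less editing directed by the second guide. I'll run the assay with photoreversible crosslinks, undo them and sequester the guides before reverse transcription, read G/(A+G) at the second guide's adenosine beside the naked RNA, and interpret the drop as obstruction by the attached strand.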